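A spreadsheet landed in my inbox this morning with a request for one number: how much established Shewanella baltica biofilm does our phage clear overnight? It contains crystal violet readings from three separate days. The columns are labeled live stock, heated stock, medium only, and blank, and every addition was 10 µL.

I am tempted to normalize to heated stock, but that material can build extra biofilm, which I would then count as clearance. It could even disguise stimulation by live phage. My denominator has to be the wells given 10 µL of medium.

Using each day's blank-corrected means, I will compute 100 × (live − medium) / medium, where negative values mean loss. Heated stock gets its own result, 100 × (heated − medium) / medium. Not every lab sees it raise biofilm, so I will check whether that second number differs from zero.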